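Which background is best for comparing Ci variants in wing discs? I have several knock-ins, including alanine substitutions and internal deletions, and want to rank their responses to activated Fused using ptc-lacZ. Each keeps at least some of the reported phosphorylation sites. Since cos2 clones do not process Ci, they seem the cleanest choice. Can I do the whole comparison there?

Use both Cos2 backgrounds, because removing Cos2 can reverse the response. Check what each variant has lost among S218, S286/T294, S1230 and S1382. Without Cos2, Fused strongly stimulates intact Ci, whereas variants missing a cluster stay flat or lose roughly half their activity. That includes hyperactive deletions that respond well with Cos2.

In smo and smo cos2 clones, calculate (intensity with Fused − intensity without) / same-experiment wild-type border intensity, and test two-sided. The evidence is limited, so verify that dose-matched wild-type Ci rises, and confirm deletions with point mutants.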